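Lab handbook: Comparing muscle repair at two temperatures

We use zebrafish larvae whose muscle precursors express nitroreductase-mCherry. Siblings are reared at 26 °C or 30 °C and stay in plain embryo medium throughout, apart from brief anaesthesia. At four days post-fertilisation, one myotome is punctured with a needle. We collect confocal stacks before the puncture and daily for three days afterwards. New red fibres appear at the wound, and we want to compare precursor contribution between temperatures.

Count the newly red fibres as precursor-derived repair in the usual way. This line can mislead when metronidazole ablation precedes wounding, because injured fibres then appear to take up mCherry from dying cells and briefly turn red without any fusion. That effect needs both ablation and injury. These larvae have stayed in plain medium, so their precursors have not been ablated and no exclusion for uptake is needed.

1. Keep acquisition settings constant, so that a faint fibre has the same chance of detection in both groups.
2. Match each stack to its pre-wound image and set aside fibres that were already red, since their label predates the repair.
3. Count newly labelled fibres through the full depth of the myotome, because a projection can hide one behind another.
4. Make the same count in an uninjured myotome, since normal growth also draws on precursors.
5. Compare the groups at each time point, using the larva as the replicate. Keep wound sizes similar, because larger wounds heal more slowly.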